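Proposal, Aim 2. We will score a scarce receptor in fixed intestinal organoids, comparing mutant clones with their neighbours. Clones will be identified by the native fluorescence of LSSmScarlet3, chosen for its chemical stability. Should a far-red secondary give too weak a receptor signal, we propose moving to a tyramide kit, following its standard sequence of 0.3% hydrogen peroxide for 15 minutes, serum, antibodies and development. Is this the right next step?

Review. The fallback brings with it a preparatory treatment that serves the new stain but reaches everything in the specimen. Whenever a method is swapped to rescue one measurement, its extra steps can damage another that was working. A reputation for stability offers little assurance, because it covers only the stresses that earned it.

Here the receptor would gain signal at the probable expense of the clone marker. Darkened mutant cells would be scored as normal neighbours, shrinking any real difference, if clones could be found at all. The extent of loss in fixed organoids is unknown, but the proposed block can completely quench LSSmScarlet proteins, including variants that withstand acid and guanidinium. The low concentration does not make it safe.

I recommend piloting tyramide with the block omitted. Develop one sample without the HRP conjugate to learn whether endogenous peroxidase interferes at all. Keep development short, since the reaction buffer itself holds about 0.0015–0.003% peroxide, and reporter survival at that level is not established. Image the same clones before and after at fixed settings, with a buffer-only control, and confirm that faint cells remain detectable. If background does force a block, photograph the clones first and register those images to the receptor stain.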